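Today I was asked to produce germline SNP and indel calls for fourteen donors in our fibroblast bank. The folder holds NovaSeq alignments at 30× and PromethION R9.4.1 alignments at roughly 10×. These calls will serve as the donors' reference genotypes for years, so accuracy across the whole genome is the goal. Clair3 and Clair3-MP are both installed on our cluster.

Most people would hand both alignments to Clair3-MP and trust it to discount bad reads. Yet so little Nanopore coverage confuses otherwise sound calls, particularly indels in repeats, even with matching training depths. I would risk tripling my errors, so I will run Clair3 on the NovaSeq data only. I would reconsider with short reads under 15×, or for SNPs and duplications with Nanopore around 30×.

Others report mixed outcomes, so I will first try both routes on an unseen truth genome at our coverage. For each variant type, joint calling must bring (1 − joint F1)/(1 − NovaSeq F1) below one.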